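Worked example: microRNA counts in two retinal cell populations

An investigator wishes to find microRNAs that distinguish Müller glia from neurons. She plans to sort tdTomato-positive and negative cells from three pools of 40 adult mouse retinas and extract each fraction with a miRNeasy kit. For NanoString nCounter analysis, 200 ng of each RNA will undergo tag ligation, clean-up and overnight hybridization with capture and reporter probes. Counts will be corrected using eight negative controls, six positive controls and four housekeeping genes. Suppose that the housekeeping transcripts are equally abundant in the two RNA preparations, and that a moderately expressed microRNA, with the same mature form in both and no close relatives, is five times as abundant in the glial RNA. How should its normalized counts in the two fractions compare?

Let's follow one microRNA molecule through the assay. It is ligated to a tag, hybridized to its probes, immobilized and counted as a single barcode. There is no amplification, so within the working range the count is the input multiplied by an efficiency factor.

That efficiency varies considerably between microRNAs, which would matter if we were comparing two different sequences. Here we have the same mature form in both samples, so sequence bias cancels in the ratio, and there are no close relatives to cross-hybridize. A difference in ligation between the two tubes would not cancel, because housekeeping messages and hybridization controls bypass that step. We would need substantial carryover of phenol or guanidine in one fraction to distort a fivefold difference seriously. With both fractions purified alike, that is unlikely, and the assay's ligation controls would reveal it.

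Next we consider the ends of the counting range. Background would compress the ratio if the neuronal signal were close to the negative controls. As a rough illustration, true counts of 500 and 2,500 over a background of 20 give a ratio of about 4.8 before subtraction, and five afterwards. A moderately expressed microRNA should sit comfortably above background and well below saturation.

Finally, we check the denominator. Housekeeping normalization could mislead if glia and neurons expressed those genes differently, but we are told that they are equally abundant in the two preparations. With 200 ng loaded from each, the correction should remove only technical variation.

We should therefore expect normalized counts about five times as high in the tdTomato-positive glial fraction as in the negative fraction, a log2 difference of about 2.3, with some scatter among the three pools. That ratio describes abundance per equal amount of RNA, rather than copies per cell.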